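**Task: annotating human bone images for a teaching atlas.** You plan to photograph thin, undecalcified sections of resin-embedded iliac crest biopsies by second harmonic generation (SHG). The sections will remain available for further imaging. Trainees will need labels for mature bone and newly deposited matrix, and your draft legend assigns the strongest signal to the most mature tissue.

**Risk.** Your legend may reverse the two tissues in these biopsies. In healing sheep lamellar bone, sparsely fibrillar deep osteoid generates SHG beyond the mineral edge and is sometimes brighter than the fibril-rich bone beneath it.

**Diagnosis.**

1. Select a few sections, record SHG without saturation, and map calcium on those very sections.
2. Superimpose each pair using internal structures. Do not force the outer edges together, which would erase the gap you are looking for.
3. Look for emitting tissue outside the mineral. This is the deciding observation.
4. Subtract background and divide osteoid intensity by that of bone with the same lamellar direction, avoiding the partly mineralized border. Describe osteoid as brighter only when the result exceeds one.

**Action.** Where the edges coincide, keep the SHG outline as the bone boundary. Where SHG reaches farther, start by trying labels drawn from the aligned calcium map. Rewrite the legend to say that SHG shows ordered collagen, and withhold the label "mature bone" until you have checked the region for mineral.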